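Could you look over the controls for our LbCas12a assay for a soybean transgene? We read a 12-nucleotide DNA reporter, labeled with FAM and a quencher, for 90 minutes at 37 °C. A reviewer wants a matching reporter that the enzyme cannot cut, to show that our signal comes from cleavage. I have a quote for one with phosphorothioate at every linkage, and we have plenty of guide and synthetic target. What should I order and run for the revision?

Change the order to a reporter with locked nucleic acid (LNA) at every nucleotide, keeping the length and labels. Activated LbCas12a still cuts fully phosphorothioate reporters, and fully 2′-O-methyl ones too. Your proposed control would probably brighten with target, though less than DNA does, leaving the reviewer to wonder whether something besides cleavage generates signal. Do not save money by mixing LNA with DNA, since that only slows cutting or moves it to particular sites.

Validate the new reporter as follows.

1. Activate the enzyme strongly, using 50 nM LbCas12a, 50 nM guide and 20 nM synthetic target at 37 °C.
2. Put the LNA and DNA reporters in separate wells at 200 nM, each with and without target. Read for two hours so that the test outlasts your assay.
3. Digest 200 nM of the matching DNA reporter to completion, and call its signal Fmax.
4. Calculate the cleaved fraction as (F − F0)/(Fmax − F0), where F is a reporter's signal with target and F0 is its own signal without target. The LNA value should stay within noise of zero while the DNA value rises strongly.
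5. Run a second time course with 500 nM reporter. Stop aliquots at 65 °C for 10 minutes and separate them on a 20 percent polyacrylamide, 8 M urea gel. Accept the control only if the full-length band persists without shorter products.

Send the reviewer both the curves and the gel. The evidence for this choice covers only a few short oligonucleotides, and results from other labs are mixed, so you need to show that it holds in your buffer. If your assay uses crude soybean extract, repeat the checks in that as well.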